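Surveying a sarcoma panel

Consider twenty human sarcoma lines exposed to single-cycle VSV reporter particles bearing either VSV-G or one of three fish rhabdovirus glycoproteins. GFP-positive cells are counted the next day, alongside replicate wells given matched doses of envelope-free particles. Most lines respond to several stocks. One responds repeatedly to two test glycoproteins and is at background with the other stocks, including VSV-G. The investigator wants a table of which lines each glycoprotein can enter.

The line that lacks VSV-G signal nevertheless expresses GFP through two other glycoproteins. Because the core is shared, those wells establish that it can report entry, and its VSV-G defect probably lies at entry itself. Excluding it for a failed control would erase true positives, while dividing by that control would produce enormous, meaningless scores.

Retain any line in which any glycoprotein reproducibly exceeds the line's own background, and classify wholly negative lines as unresolved. Tabulate each glycoprotein separately, including VSV-G, relative to the same stock on a fixed susceptible line.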